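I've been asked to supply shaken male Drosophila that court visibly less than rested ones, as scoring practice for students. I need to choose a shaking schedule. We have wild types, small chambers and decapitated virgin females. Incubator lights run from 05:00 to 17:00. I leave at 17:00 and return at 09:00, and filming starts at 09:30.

Variable female responses needn't worry me, since the targets are decapitated. The obvious method is to leave the shaker on overnight, but a convenient treatment window can be too short, or end at the wrong hour, to change behaviour. Shaking through just the twelve dark hours leaves dawn courtship roughly intact, perhaps because of morning arousal, though that is untested.

My overnight, however, runs from lights-off until four hours after lights-on. That is sixteen hours, a duration that severely impairs courtship. The students only need a contrast, without proof of its cause.

I'll simply start the shaker as I leave, at 15 seconds per minute, stop it at 09:00, and film both groups for ten minutes at 09:30.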